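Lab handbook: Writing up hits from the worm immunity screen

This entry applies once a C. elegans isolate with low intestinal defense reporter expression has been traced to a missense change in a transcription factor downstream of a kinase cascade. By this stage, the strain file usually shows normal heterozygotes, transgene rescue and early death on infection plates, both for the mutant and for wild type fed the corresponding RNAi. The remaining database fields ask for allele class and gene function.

1. Feed the RNAi to mutant and wild type, with empty-vector controls, and confirm knockdown. A locked repressor can pass every test already on file.
2. Score fluorescence apart from survival. Brightening exposes an actively repressing product, whereas either defect shortens life.
3. Compare the mutant with nulls, because simple loss of function cannot be worse than absence. Enter that class only if the mutant is no worse and knockdown does not revert it.
4. Assign gene function from target expression in infected and uninfected nulls versus wild type, since normal resting levels can conceal failed induction.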